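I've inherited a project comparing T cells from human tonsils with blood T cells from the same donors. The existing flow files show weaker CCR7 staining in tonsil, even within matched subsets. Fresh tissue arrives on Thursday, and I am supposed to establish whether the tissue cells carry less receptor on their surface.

Could tonsil chemokine be covering the receptor? In mice, bound CCL19 can hide surface CCR7 from 4B12, although the evidence is mixed. My human clone may behave differently, so I'll first load blood cells with CCL19 on ice. If staining holds, stripping is unnecessary. If it drops, I'll split both tissues' cells for a mock wash or a brief, ice-cold wash in 0.2 M acetic acid with 0.5 M NaCl, then neutralize, wash twice and stain. Tonsil cells brightening while blood cells stay steady would point to masking.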